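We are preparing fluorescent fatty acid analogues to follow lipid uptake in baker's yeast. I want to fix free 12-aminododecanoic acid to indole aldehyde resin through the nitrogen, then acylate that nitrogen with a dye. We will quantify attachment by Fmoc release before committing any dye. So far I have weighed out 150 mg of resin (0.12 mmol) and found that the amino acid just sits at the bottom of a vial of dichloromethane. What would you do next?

Dissolve 20 equivalents in 7.5 mL of glacial acetic acid, then combine with your resin, 5 mL of anhydrous methanol and a full 5 g of 3 Å molecular sieve pellets. The acid may tempt you to substitute trimethyl orthoformate, but that can cost roughly two thirds of the loading. Evidence for that margin is slim, and a small test with each agent will check it for your compound.

Shake the tube on its side at 37 °C for 18 hours. Pour the suspension off the pellets before reducing, and recover stray resin with the same liquid. Add 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol and stir for 18 hours at room temperature. Vent in a hood for hydrogen and possible HCN, and segregate the cyanide waste.

Wash with methanol until dust-free, dry, and protect with Fmoc-OSu/DIPEA (3 and 9 equivalents) in DMF for 2 hours. Release Fmoc from a washed, dried sample with piperidine. In a 1 cm cell, mmol/g = A301 × mL × dilution factor / (7.8 × sample mg).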